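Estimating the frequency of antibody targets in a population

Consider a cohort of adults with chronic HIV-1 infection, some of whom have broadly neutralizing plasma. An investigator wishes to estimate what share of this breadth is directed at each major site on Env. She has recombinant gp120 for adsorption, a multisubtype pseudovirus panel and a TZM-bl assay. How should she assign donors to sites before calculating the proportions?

A tally based on adsorption alone risks undercounting N332 responses, because some plasmas requiring this supersite are only slightly depleted by monomeric gp120. The missed share can be around half, although other laboratories see efficient depletion, so she should compare both assays in her own cohort.

Every broad plasma is therefore titrated against single and double N332-supersite glycan knockouts and matched wild types. Each donor whose ID50 declines more than 2-fold in over three backgrounds enters the N332-dependent count, including those whose plasma resisted adsorption.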